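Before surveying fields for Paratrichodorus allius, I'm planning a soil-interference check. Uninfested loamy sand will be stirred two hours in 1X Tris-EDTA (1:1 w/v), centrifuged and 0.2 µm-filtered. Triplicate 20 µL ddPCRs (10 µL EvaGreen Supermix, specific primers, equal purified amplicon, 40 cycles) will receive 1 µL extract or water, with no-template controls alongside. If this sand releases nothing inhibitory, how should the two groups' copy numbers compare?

Droplet digital PCR divides a reaction into thousands of droplets and calculates copy number from the fraction that are positive at the endpoint. A modest drop in amplification efficiency therefore leaves the count unchanged, provided positive droplets still separate from negative ones.

Apart from soil substances, the extract brings in Tris-EDTA, which the water control lacks, so it is worth checking how much magnesium it could chelate. Standard 1X TE contains 1 mM EDTA, and 1 µL in 20 µL gives at most 0.05 mM. Against the few millimolar magnesium typical of a PCR mix, that removes roughly 1–3%, too little to affect the count. The added 0.5 mM Tris is also negligible.

If the sand releases nothing inhibitory, the two groups should give essentially the same copy number, with an extract-to-water ratio near 1 and differences within pipetting and droplet-sampling variation. Both should show similarly well-separated positive and negative droplets, and the no-template controls should have essentially no positives.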